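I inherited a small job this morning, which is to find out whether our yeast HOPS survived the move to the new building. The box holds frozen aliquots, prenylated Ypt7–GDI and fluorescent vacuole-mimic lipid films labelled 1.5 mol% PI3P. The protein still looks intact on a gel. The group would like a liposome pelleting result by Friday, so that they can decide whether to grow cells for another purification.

Pelleting reports a tether's activity only on membranes that suit that tether. If this were yeast CORVET, I would need about 10 mol% PI3P, replacing some PC in the full dilinoleoyl mixture. But these tubes contain HOPS, which accepts a range of compositions once Ypt7 is loaded, so I will use the films as supplied. I will load the Rab with GTP, incubate with HOPS, spin gently and calculate 1 − (supernatant signal / starting signal). A clear rise over buffer-only and Rab-free samples will mean that the stock still tethers.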